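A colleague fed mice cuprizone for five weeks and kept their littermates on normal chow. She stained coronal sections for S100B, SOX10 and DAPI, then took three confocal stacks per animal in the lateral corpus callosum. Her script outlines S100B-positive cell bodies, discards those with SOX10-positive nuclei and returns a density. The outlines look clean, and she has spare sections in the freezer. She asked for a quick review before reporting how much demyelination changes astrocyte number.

The stain needs changing before she reports a number. Laterally, S100B can miss roughly a third of GFAP-positive astrocytes, sometimes more in untreated mice. A shift in that unlabeled share could create or conceal a group difference. Excluding SOX10 removes oligodendroglia but recovers none of the missing cells.

For demyelinated lateral fields, GFAP is the better starting choice. She should check it by staining spares from both diets for GFAP, S100B, SOX10 and DAPI. At a fixed lateral position, she should count SOX10-negative cells with GFAP only (G), S100B only (S) and both (B). GFAP coverage is (G+B)/(G+S+B), and S100B coverage is (S+B)/(G+S+B). She needs a marker whose coverage is high and similar on both diets. These fractions are upper bounds, since astrocytes lacking both markers remain invisible.

To score GFAP, she should segment nuclei in three dimensions, require surrounding signal continuous with a soma or emerging processes, and check each group against blinded manual counts. She should report GFAP-positive astrocytes. Because reactivity raises GFAP, claiming a change in total number requires an independent marker, such as locally validated ALDH1L1.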